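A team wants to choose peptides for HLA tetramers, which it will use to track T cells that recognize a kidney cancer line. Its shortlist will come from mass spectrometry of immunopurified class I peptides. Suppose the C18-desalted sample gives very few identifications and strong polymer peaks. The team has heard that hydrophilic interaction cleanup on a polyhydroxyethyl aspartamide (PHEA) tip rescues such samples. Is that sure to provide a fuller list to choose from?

**1. Is the gain assured?**
Expect a fuller list. PHEA gives roughly three times the identifications of C18 in heavily contaminated cell-line class I preparations, although no particular gain is guaranteed.

**2. Why is the C18 list misleading?**
C18 carries over polymers and detergents that suppress ionization and compete for fragmentation, so presented peptides go unidentified.

**3. What should the team do?**
It should load the dried remainder onto PHEA in 90% acetonitrile with 20 mM ammonium formate, wash, elute with 50% acetonitrile containing 0.2% acetic acid, and choose its tetramer peptides from the rerun.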